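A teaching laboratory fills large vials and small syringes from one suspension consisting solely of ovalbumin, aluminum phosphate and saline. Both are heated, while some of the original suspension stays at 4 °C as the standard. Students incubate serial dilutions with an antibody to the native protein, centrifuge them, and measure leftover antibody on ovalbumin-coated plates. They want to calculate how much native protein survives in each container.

Most people would first read both containers against the single standard, and following the signal shows why that works here.

Let x be nominal concentration and f the fraction still native. Antibody capture depends on fx, and the uncaptured antibody produces the color. If the standard has midpoint C, then

OD = bottom + (top − bottom)/(1 + (fx/C)^slope).

The sample reaches its midpoint when fx = C. Its EC50 is therefore C/f, and percent remaining is 100 × C/sample EC50.

This argument assumes that the plate responds equally to every supernatant. It can fail when only some contain thimerosal, which stays dissolved through centrifugation and can lower the top and change the slope. Each formulation then needs its own unstressed reference.

Here, everything came from one suspension of protein, adjuvant and saline. No preservative reaches the plate, and the standard already matches both sets. Fit it, fix its plateaus and slope for all samples in that run, and estimate each EC50. Check the residuals as usual, then compare the percentages for vials and syringes.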